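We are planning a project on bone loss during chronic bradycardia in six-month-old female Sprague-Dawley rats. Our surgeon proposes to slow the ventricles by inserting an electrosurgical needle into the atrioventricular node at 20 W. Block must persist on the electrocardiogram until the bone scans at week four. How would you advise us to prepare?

Survival after needle ablation depends on which rats you use. In Sprague-Dawley males of about 200 g, the needle often sticks at 20–25 W and the animal bleeds to death. Yet needles can produce lasting block in six-month-old females, even where males and three-month-old females die. Labs also get differing results, so your surgeon's choice is reasonable and worth confirming locally.

Begin with fresh cadaver hearts from comparable females. At your settings, see whether the needle comes away without clinging or tearing. Also try a polished, blunt 0.8 mm tip, set on the surface between the aortic root and the adjacent fat pad, and make sure it misses the aorta. That tip gives four-week block in most of the young males, though it has not been established as better for females.

If the needle releases cleanly, take it into a small approved live pilot. If it clings, try the surface tip first. Out of every rat operated, count those that bleed to death within an hour and those still blocked at week four. Use the electrode for the bone study if it does well on both counts, and otherwise adjust tip or power.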